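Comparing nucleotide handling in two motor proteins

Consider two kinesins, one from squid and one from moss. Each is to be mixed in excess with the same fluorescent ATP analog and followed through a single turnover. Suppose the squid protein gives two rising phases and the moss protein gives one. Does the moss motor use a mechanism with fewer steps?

A step can occur without producing a visible phase with a given label. The evidence is limited and comes from the helicase PcrA, whose slow rise with deac-aminoATP is not apparent with mantATP. Loss of fluorescence on product release may hide the rise, or the labels may detect different changes. Whether kinesins behave similarly must be checked directly.

First establish that the moss motor hydrolyzes the analog. Then measure binding rates with the labeled diphosphate in large excess. A plot of observed rate against concentration has slope kon and intercept koff, and an unlabeled ADP chase checks the intercept. Calculate Kd = koff/kon and the retained fraction, approximately [E]/([E] + Kd), using the mixed enzyme concentration. When [E] equals Kd, about half the product leaves.

Next examine both motors with another hydrolyzable analog, choosing a tighter-binding product if retention is poor. High retention argues against masking but leaves label insensitivity possible. A slow phase belongs before cleavage only if it persists with identically labeled ATPγS when hydrolysis is demonstrably negligible.

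On the original traces alone, report a difference in signal and do not assign the moss motor a shorter mechanism.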